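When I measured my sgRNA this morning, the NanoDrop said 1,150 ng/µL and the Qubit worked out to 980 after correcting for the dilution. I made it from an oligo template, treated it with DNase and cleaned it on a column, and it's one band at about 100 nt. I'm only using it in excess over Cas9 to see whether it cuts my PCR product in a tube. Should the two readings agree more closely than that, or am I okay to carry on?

You're fine to carry on. Those readings are about 15% apart, which is normal agreement. The NanoDrop often reads higher because it also counts leftover nucleotides and DNA fragments, while the Qubit depends on dye binding and the accuracy of your dilution.

Use the Qubit value, which is about 30 µM for a 100 nt sgRNA. For a typical 30 µL digest:

- Combine about 30 nM Cas9 with 60 nM sgRNA in reaction buffer and leave for 10 minutes at room temperature. That is 1.8 µL of a fresh 1:30 dilution of your guide.
- Add PCR product to about 3 nM, roughly 60 ng for 1 kb, and incubate at 37 °C for 30 to 60 minutes.
- Treat with proteinase K for 10 minutes before running the gel, because Cas9 holds on to the cut DNA and can obscure the fragments.

Run a no-guide control alongside, and freeze the remaining sgRNA in small aliquots at -80 °C.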